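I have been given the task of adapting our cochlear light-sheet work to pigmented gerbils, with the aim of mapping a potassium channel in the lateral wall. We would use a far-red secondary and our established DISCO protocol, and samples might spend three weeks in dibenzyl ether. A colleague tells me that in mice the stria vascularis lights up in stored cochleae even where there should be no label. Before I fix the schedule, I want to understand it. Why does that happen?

The best explanation going is that the tissue simply spends too long in dibenzyl ether. The pattern itself is clear. In pigmented mice, almost all immunostained, DISCO-cleared cochleae show nonspecific strial fluorescence once storage runs past one to two weeks. It is largely far-red and near-infrared, and it can overtake the genuine staining. Swapping methanol for ethanol does not help, as it occurs after either.

What does the glowing is harder to pin down. The pigment can fade during those same weeks, so perhaps that change brings autofluorescence with it, or perhaps dye from the antibodies builds up in the stria.

In gerbils I should be prepared for the same thing and look for it. A three-week wait could put a false signal in the very tissue and channel I care about, while a one-week limit costs me only some planning.

I will secure microscope time first and work backwards from it. In a pilot, I will process gerbil cochleae without primary antibody on the same schedule as stained ones. I will image them on the first day, then beside the stained ones within the week and again at three weeks, without touching the settings. Any strial signal that climbs in those controls is nonspecific.

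The pilot should also include ethyl cinnamate. In mice it gives more reliable labelling and better signal-to-background, with somewhat poorer transparency, and the images can stay consistent for up to several weeks. I will take decalcified, stained cochleae and their own controls through 20, 40, 60, 80 and 100% ethanol, one hour apiece at room temperature. They then get fresh 100% ethanol overnight and at least one night in ethyl cinnamate.

For now I will keep DISCO and image inside a week. I will move the gerbil work to ethyl cinnamate only if its labelling and controls hold up over the wait we need.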